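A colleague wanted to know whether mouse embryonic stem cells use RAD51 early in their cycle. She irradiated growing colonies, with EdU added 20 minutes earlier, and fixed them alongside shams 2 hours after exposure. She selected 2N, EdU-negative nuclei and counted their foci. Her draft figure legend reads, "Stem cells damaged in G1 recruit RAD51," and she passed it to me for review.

The data support only "in G1 at fixation." Cells irradiated in G2 or mitosis could have divided since, each contributing two damaged nuclei that this brief EdU label misses.

She should repeat both treatments with vehicle or nocodazole, present from 1 hour before irradiation through fixation, using the lowest concentration at which shams accumulate mitoses without anaphases or telophases. After discarding mitotic and 4N cells, she should compare the sham-subtracted G1 responses. Persistence would support her legend. Loss would point to carry-over, provided S/G2 nuclei still form foci under the drug.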